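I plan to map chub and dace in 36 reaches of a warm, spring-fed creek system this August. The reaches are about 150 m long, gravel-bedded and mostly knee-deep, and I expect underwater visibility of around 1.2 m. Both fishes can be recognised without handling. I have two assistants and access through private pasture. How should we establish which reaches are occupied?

Your map will depend on what an empty sample means, and you are working near the apparent limit of one way of searching. In that position people tend to choose the alternative, assuming that it escapes the handicap. If it suffers too, and finds less to begin with, the switch just adds false absences.

Here the haze would push most crews toward a seine. But a small seine also detects fewer fish as clarity falls, and mobile fish may dodge it while staying in view, though that explanation is untested. Your map would show gaps where fish live.

Snorkel these reaches. For open-water chub and dace, snorkeling often gives two to three times the detections of a 3 m seine, and it keeps an advantage near 1 m visibility. Confirm that horizontal visibility exceeds 1 m, then move upstream in good daylight at about 2 m per minute, with one or two observers in lanes. Walk slowly and scan wherever a mask won't submerge. Visit each reach at least twice, recording clarity, depth, velocity and temperature for an occupancy model.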